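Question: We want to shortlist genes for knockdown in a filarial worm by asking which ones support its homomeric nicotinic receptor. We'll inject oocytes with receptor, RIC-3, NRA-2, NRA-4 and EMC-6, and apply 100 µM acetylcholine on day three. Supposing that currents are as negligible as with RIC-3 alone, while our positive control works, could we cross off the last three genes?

Best answer: You'd be drawing three conclusions from one net effect. Whenever factors act on a shared process, no change can mean either that none helps or that they spoil each other's contribution.

Your three proteins can behave in the second way. Each may rescue a silent receptor, yet together they can leave hardly any current, probably because an incomplete, overexpressed set hinders assembly. Competition for translation is possible too. You could end up crossing off your best knockdown targets.

Since these helpers aren't additive, keep all three listed and add each to receptor plus RIC-3 by itself, using the results only to set priorities, because a gene that fails in oocytes may still matter in the worm. That includes separating NRA-2 from NRA-4. Inject 12.5 ng of each cRNA in 50 nL, compare 12 to 15 oocytes per group on day three, and confirm in another batch. Try pairs if every single addition fails, and credit a combination only when it outdoes the best lone helper.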